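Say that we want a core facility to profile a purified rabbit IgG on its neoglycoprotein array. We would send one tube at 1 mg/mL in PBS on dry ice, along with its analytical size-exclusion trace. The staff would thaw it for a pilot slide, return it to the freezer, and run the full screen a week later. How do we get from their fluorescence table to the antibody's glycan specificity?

Start from what a spot measures, which is binding by the sample as it reaches the slide. As bookkeeping, write:

Observed signal = background + original binding + binding gained in handling.

Freezing IgG in plain PBS can add to the last term, and each cycle adds more. This shipment involves two cycles. The added binding favors particular spots, so background subtraction leaves it looking like specificity. The size-exclusion trace can stay normal throughout, so it cannot show that this term is zero.

It follows that we should both shrink the term and measure it. To shrink it, combine 400 µL of antibody with 100 µL of 1 M trehalose before freezing. Label this as 0.8 mg/mL and send separate tubes for the pilot and the screen.

To measure it, send an unfrozen portion on cold packs for arraying at the same concentration. Frozen minus unfrozen signal then estimates what freezing added. Look first at dinitrophenylated BSA and the α2-8, α2-4-linked Kdo trisaccharide, both prone to this artifact, and exclude gained signals when assigning specificity.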